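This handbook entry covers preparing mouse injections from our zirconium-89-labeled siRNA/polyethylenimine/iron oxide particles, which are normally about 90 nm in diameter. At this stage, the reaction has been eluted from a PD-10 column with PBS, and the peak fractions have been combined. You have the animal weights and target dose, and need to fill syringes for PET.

1. Put the pool through a sterile 0.22 µm PVDF filter, because desalting can generate micron-sized aggregates that may stick in the lungs. Allow for roughly 20% loss.
2. Measure particle concentration and activity afterward, because earlier values no longer apply.
3. Divide each mouse's required particle mass by the filtrate concentration to obtain its volume, staying within approved limits.
4. Validate new formulations without radioactivity first, since supporting evidence is narrow. Check recovery and siRNA retention, and require one population well below the pore size, with polydispersity under about 0.3.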